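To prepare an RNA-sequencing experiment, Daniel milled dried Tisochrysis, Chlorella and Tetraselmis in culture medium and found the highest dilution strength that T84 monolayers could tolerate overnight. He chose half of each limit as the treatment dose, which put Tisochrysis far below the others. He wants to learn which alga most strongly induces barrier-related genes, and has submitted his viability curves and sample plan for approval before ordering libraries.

The libraries should wait until the doses have been set with washed biomass. Daniel's lysates include growth-medium residues left by drying, and these may have determined his limits. Tisochrysis could appear inactive because so little was added, while other expression changes could reflect residue. Washable material can depress a tolerated dose by orders of magnitude, and unevenly between powders, so normalising the reads will not help. Nor will filtering his stocks remove anything dissolved.

He should remake all three, including the freshwater Chlorella, as follows.

1. Disperse each powder gently at 10% w/v in isotonic medium so that the algae stay intact.
2. Collect the cells at the minimum speed needed, set the supernatant aside and repeat in fresh medium. These two washes must precede milling.
3. Bring the pellet back to its initial volume, bead-mill at 4°C and verify rupture microscopically.
4. Spin for 10 minutes at 200 × g, avoiding stronger clarification that might strip lipophilic constituents. Keep aliquots at −70°C.
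5. Expose T84 cells to washed and unwashed extracts for the entire overnight period. Cover 1% to 0.0001% in tenfold steps, then narrow the spacing. The % w/v equals 100 × initial powder grams ÷ homogenate millilitres ÷ dilution factor.
6. Apply the supernatants at matching powder equivalents, adding another wash if the last remains toxic.
7. Measure protein and pigment in supernatants and extracts, as leakage from damaged algae could mimic successful cleaning.
8. Select about half of each washed limit and recheck viability before collecting RNA.

Toxic supernatants paired with better-tolerated extracts would show that removable material constrained the original plan. These controls matter because the evidence for washing is limited to rough, short-term observations, and salts have not been confirmed as the cause. If Daniel wants to describe the algae as eaten, he should profile the wash fractions too.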